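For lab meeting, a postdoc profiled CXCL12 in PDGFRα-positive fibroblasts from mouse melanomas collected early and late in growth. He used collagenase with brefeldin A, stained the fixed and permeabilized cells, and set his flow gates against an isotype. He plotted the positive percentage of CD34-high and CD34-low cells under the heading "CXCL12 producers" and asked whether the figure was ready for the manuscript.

Gating permeabilized cells against an isotype is routine, but it counts cells coated with CXCL12 along with cells making it. The coating stains specifically and can persist through collagenase and brefeldin A. It may supply most of one subset's signal, hiding a real difference in production.

The figure needs a surface-only measurement at both stages. He should stain part of each digest cold and intact before fixation and permeabilization, and part afterward, with matched antibody and settings and separate background controls. From the corrected medians, he should plot total minus surface as approximate internal protein, and surface over total as the surface fraction. Evidence for subset-specific capture is limited, so he must measure that fraction in his own tumors.

He also needs Cxcl12 transcript levels for each subset, since uptake can put protein inside cells. The word "producers" belongs only where both measurements agree, and "main source" would require examining tumor and endothelial cells. For now, the legend should describe positive staining that does not distinguish synthesis from surface binding.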